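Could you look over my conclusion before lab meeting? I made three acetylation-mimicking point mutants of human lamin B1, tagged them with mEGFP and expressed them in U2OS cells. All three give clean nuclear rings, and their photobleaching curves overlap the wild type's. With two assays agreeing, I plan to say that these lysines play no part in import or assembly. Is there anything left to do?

Yes, because both assays can miss a defect for the same reason. Lamin B1 is farnesylated, and that lipid can keep a poorly polymerizing protein at the envelope and restrict its movement. The evidence is thin and comes from fly lamin, but you can check your protein directly.

The essential step is to change the CaaX cysteine to serine in wild type and all three mutants, giving eight constructs altogether. Express them at similar levels in U2OS. Judge each lipid-free mutant against lipid-free wild type, whose own ring will be weaker.

At 24 and 48 hours, score about 200 cells per construct as nuclear, cytoplasmic or mixed, requiring 75% of the signal for either of the first two categories. Bleach rim, nucleoplasm and cytoplasm separately, and compare like with like. Extra mobility or cytoplasmic signal appearing only in a lipid-free mutant suggests a masked defect. Check assembly with purified protein too, since endogenous lamins could still compensate.

For lab meeting, say: "I detected no difference in the farnesylated proteins, but anchoring could conceal one."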